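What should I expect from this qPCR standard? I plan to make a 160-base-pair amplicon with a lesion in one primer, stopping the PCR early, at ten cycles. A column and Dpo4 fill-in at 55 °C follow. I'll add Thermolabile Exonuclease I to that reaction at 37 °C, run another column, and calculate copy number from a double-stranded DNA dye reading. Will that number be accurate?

**Best answer:** You measure only after an incubation in which the previous step's ingredients are still present. Whatever remains active keeps working, so later products are counted along with what you meant to make. Cooling is no guarantee: neutrophils, short-lived white cells, continue into programmed death in chilled cattle blood.

Your short PCR will probably leave primers, and some can pass the column. At 37 °C, Dpo4 can extend transiently paired primers into dimers. These resist digestion, may survive purification, and bind your dye. Any error from them will make the copy number too high, though I can't say by how much.

Since the exonuclease may lose to Dpo4, add it directly only if a SYBR Gold-stained denaturing gel shows no residual primers. Otherwise, remove polymerase and dNTPs by column immediately after fill-in. Digest in 1X ThermoPol with 0.5 µl of enzyme per 100 µl for 4 minutes at 37 °C, heat for 1 minute at 80 °C, and repurify before quantifying.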